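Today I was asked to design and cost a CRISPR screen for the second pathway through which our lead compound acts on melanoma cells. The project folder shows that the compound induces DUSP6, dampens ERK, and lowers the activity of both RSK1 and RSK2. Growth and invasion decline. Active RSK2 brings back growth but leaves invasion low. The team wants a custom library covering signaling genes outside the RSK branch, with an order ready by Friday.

The library design assumes that RSKs have been excluded, and I don't think they have. RSK1 was still suppressed in the rescued cells. If it drives invasion while RSK2 drives growth, I would expect exactly these data, and we would be buying a library that omits the answer. The growth rescue vouches only for RSK2's own functions.

I'll put a small experiment ahead of the order. Its core is separate knockdown of RSK1 and RSK2, with blots to confirm specificity and both phenotypes measured together. I'll include the double knockdown in case they overlap. Alongside it, I'll test two unrelated pan-RSK inhibitors without our compound, and deplete DUSP6 during treatment. That last test only places invasion below DUSP6, since ERK has many other targets.

If these all point toward RSK1, I'll call it the probable mediator and propose an active RSK1 rescue before any screen. If verified inhibition of the family leaves invasion intact, or restoring both isoforms fails, the screen is justified. Friday's budget will make the library purchase conditional on that outcome.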